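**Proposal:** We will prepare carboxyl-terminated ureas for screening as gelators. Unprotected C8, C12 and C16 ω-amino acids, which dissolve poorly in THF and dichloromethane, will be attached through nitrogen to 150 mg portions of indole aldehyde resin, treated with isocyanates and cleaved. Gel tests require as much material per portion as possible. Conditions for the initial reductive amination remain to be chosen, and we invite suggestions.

**Review:** The attachment depends on a reversible condensation, in a medium dictated by solubility. It is natural in such cases to pick whichever drying agent seems most at home in that medium. Yet an agent that consumes water chemically may consume reactants as well, so apparent compatibility is a weak guide to yield.

These amino acids dissolve in acetic acid, which will steer the authors towards trimethyl orthoformate. That choice would leave them with roughly a third of the loading available from molecular sieves, and perhaps too little product for gel tests. Loss of amine and acetal formation are possible reasons, neither proven. The ratio is empirical and may differ across the three chains.

I recommend specifying direct loading in 3:2 acetic acid/methanol over a large excess of 3 Å sieves. Protonation does not prevent the reaction when the amino acid is in excess. Dissolve 20 equivalents in 7.5 mL of glacial acetic acid, combine with the resin, 5 g of sieve beads and 5 mL of anhydrous methanol, and shake at 37 °C for 18 hours. Separate the suspension from the sieves before adding 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol. Allow another 18 hours at room temperature, with the vessel vented in a fume hood and all liquids handled as cyanide waste.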